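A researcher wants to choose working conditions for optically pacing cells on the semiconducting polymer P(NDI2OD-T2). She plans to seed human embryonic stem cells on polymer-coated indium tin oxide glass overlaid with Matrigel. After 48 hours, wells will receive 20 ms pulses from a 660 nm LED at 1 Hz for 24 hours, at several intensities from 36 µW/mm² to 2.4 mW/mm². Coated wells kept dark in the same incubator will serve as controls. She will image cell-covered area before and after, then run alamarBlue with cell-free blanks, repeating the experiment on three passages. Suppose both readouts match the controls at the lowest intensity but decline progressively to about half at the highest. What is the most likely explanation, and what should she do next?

Since covered area and alamarBlue fall together, I read this as fewer cells, through death, detachment or slower growth.

Could red light alone be responsible? The dark controls don't test that, but the 2% duty cycle makes the highest average intensity only about 5 mW/cm². That totals roughly 400 J/cm², yet unpigmented cells and medium absorb weakly at 660 nm, so halving the population this way seems unlikely. The film absorbs far more strongly and lies directly beneath the cells.

Heating through that absorption should be roughly a degree or less, short of the several sustained degrees needed for such a loss, provided the LED housing isn't warming the plate. Photochemistry fits better, because this excited n-type polymer can pass electrons to dissolved oxygen, producing superoxide and hydrogen peroxide over 86,400 pulses.

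My likeliest explanation is therefore dose-dependent phototoxicity mediated by the polymer, probably through reactive oxygen species. She should take 36 µW/mm² forward as the tolerated setting and check that it actually paces her intended cells, raising it only within the range that preserves viability. To confirm the cause, she can repeat the highest intensity with added catalase and on Matrigel-coated bare ITO, both of which I expect to spare cells.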